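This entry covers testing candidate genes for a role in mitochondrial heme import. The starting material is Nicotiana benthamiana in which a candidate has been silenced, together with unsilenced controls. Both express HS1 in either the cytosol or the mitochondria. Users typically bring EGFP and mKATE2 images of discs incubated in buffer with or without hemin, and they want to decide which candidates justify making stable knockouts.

1. Examine the cytosol first, calculating summed EGFP/summed mKATE2 relative to mock. Hemin without surfactant can leave this value near 1, probably through poor uptake. Unchanged mitochondria then say nothing about import.
2. Raise heme internally with 5-aminolevulinic acid (0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours in darkness). Control ratios should drop because heme quenches EGFP.
3. Lower it with gabaculine (0, 125, 250 and 500 µM for 24 hours). Rising ratios show that the sensor works in both directions. Plastids also respond to both compounds, but nuclei are too unresponsive for validation.
4. Run hemin in parallel, because experience differs among labs. If only the precursor lowers the ratio, suspect delivery. Any new delivery method must shift the cytosol against its vehicle before you interpret import.
5. Compare silenced and control leaves of equal age, since younger leaves hold more labile heme. Prioritize candidates whose silencing weakens the mitochondrial response while preserving the cytosolic one. This justifies follow-up but does not prove transport.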